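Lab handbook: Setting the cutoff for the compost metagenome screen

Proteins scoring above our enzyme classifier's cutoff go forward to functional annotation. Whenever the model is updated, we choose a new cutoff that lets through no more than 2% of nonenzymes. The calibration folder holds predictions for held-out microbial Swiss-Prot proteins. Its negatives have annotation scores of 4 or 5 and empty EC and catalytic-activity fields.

1. Fetch every negative's current names, families, Gene Ontology terms and cautions. Even well-annotated negatives include enzymes, which can push the cutoff too high.
2. Grade them with scores hidden to avoid circularity, screening first for inhibitors, pseudoenzymes and noncatalytic subunits. Use enzyme (explicit catalytic annotation), likely enzyme (name or family evidence), nonenzyme (noncatalytic role, no catalytic evidence) or uncertain.
3. Compare scores across grades, because high-scoring enzyme grades suggest mislabeling.
4. Calculate the 98th-percentile cutoff on nonenzymes with and without uncertain proteins, since nonenzymes alone may be too easy. Record both and use the stricter.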